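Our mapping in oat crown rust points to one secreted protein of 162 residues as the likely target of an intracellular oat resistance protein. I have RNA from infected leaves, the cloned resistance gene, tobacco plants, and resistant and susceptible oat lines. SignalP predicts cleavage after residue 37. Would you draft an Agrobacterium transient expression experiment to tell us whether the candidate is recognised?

Build several versions from the outset. A cut after residue 37 may remove residues needed for stability or recognition, leaving no response where a slightly longer protein would cause strong necrosis. The full-length protein may work, but some effectors are recognised only without their signal peptide.

1. Make cDNA and clone the complete spliced coding sequence, including the native start and stop. This is the template for every other construct.
2. Run a second predictor, such as PrediSi. Disagreement or a length above roughly 30 residues is reason for doubt, so yours already qualifies.
3. Prepare the full-length and predicted mature forms. Deleting k residues means adding a start codon before coding nucleotide 3k + 1 and continuing through the native stop. Your mature form begins at nucleotide 112.
4. Add deletions of 20, 26 and 32 residues, beginning at nucleotides 61, 79 and 97, plus any alternative predicted site. On a tight budget, make full length and one deletion of 20 to 26 residues first.
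5. Put everything in the same vector. Infiltrate each construct with and without the resistance gene, next to a known recognised pair, and repeat on separate plants.
6. If you can deliver the constructs into oat, retest negatives in your resistant and susceptible lines. The host may reveal a weak response that tobacco misses.

Reproducible necrosis that requires the resistance gene is evidence of recognition, even if most versions do nothing. Should full length outperform the mature form, suspect that the cut went too far. Never drop the candidate because of one construct.

The evidence behind these lengths is narrow, and nobody can tell from it how often either failure occurs, so treat them as starting points. An active truncation also does not establish where the fungus naturally cleaves the protein.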